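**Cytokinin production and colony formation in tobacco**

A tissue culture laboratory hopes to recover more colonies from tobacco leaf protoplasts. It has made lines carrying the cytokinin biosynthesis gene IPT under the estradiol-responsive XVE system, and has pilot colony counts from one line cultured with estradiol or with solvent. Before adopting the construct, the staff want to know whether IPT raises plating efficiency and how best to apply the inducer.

Compare the IPT line with identically treated wild-type tobacco at every estradiol concentration, including zero. XVE can allow some expression without inducer, and a little of a hormone-producing enzyme may be enough to stimulate growth. The solvent wells would then already contain the benefit. Estradiol might add nothing or overshoot the optimum, making a useful gene appear inactive or harmful.

1. Watch a pilot culture to establish when division starts. Schedule one induction at plating and another just before the first divisions, when it may be more effective.
2. Prepare both genotypes side by side, and plate them at the same density with the customary hormones.
3. Keep one well of each untreated. At each time, give separate wells solvent or 0.1, 1, or 5 µM estradiol, all at 0.1% DMSO. This requires 18 wells. Omit 5 µM if cells are scarce.
4. Count colonies on a fixed day, such as day 14, and divide by the number of protoplasts plated.
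5. Complete three independent isolations. Average subsamples within wells and enter isolation as a block.
6. Test the line against wild type under each treatment, correcting for multiple comparisons. An interaction test alone misses any advantage shared across doses. Reserve comparisons within the line for choosing dose and timing.
7. Assay IPT transcript by RT-qPCR in wild-type, uninduced, and induced cultures, and plot efficiency against expression.

If the uninduced line exceeds wild type and induction only lowers its yield, background expression may already be optimal. Confirm this in an independent line, since insertion site and cell quality can also affect yield, and see whether a little extra cytokinin reproduces the gain in wild type.

These doses and times rest on limited Arabidopsis evidence, so let the tobacco series determine the final conditions. Where uninduced cells match wild type in both expression and colony formation, estradiol versus solvent is a sound test.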